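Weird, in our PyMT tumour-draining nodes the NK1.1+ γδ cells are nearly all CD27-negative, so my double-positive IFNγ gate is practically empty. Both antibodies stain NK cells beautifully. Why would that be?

I'd check the mouse background first. MMTV-PyMT is commonly kept on FVB, where NK1.1 favours CD27-negative IL-17-leaning γδ cells, the reverse of the B6 pattern your gate assumes. If yours are FVB, a nearly empty gate is unsurprising, and those CD27-negative cells are probably IL-17 producers, possibly Vγ6. Mixed backgrounds need testing. Your NK cells show that the antibodies work, but can't tell you what the markers mean on γδ cells.

The tumour is the next candidate, and could be adding to a strain effect. Mammary tumours can expand CD27-negative IL-17-producing γδ cells, and sustained activation can also lower CD27. Compare the same nodes from tumour-free littermates, plus a B6 mouse if available. The same pattern in healthy littermates points to background, while a change confined to tumour bearers points to the tumour.

Less likely, the gate contains myeloid cells or doublets. Use Fc block, gate tightly on live CD3+ TCRγδ+ singlets, dump F4/80 and CD19, and set NK1.1 with an FMO. Also look at CD27 on αβ T cells in your existing files. If that is low too, suspect shedding during preparation and keep everything cold and quick.

The deciding experiment is to stimulate node cells for four hours with PMA (50 ng/ml), ionomycin (1 µg/ml) and brefeldin A, then stain IFNγ and IL-17A alongside NK1.1, CD27, CD44 and CD45RB. Include Vγ1 and Vγ4 if you have room, and keep an unstimulated well because markers can shift. Cells that are CD44-high, make IL-17 and lack both Vγ chains would fit Vγ6. Unusually bright CD3 is another Vγ6 clue that you can look for today.

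If your mice are FVB or those cells make IL-17, drop the NK1.1 requirement and use CD27+ for the IFNγ-leaning subset and CD27-negative CD44-high for the IL-17-leaning one. Add CD45RB-high if it improves IFNγ enrichment. Should neither gate track cytokines in your model, use intracellular staining as the readout. Meanwhile, don't interpret the empty gate as a loss of IFNγ producers.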